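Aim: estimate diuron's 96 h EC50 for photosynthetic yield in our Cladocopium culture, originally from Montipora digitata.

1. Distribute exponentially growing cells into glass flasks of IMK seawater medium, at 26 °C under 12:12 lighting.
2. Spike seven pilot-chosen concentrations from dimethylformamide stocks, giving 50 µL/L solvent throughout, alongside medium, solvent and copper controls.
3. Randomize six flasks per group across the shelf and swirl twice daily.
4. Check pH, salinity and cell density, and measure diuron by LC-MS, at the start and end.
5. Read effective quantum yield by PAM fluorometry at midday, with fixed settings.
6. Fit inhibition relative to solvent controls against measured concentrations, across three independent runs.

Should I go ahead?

Once a cell lands in its flask, it sees familiar medium, a comfortable temperature and a trace of solvent. Diuron enters quickly and blocks electron transfer at photosystem II, so yield should fall well before 96 hours. The dimethylformamide is only 0.005%, is equal across doses, and has its own control, so we have little reason to fear a hidden solvent effect.

Over the next four days, does the cell keep seeing the same dose? Diuron is fairly stable in seawater, barely volatile and not strongly held by glass, and we measure it at both ends anyway. Growing controls could draw down carbon dioxide and raise the pH, lowering their own yield, but the pH and density checks would expose that. Salinity covers evaporation. Cells will settle and some will stick between swirls, which would matter more for a growth endpoint than for a fluorescence ratio that is largely independent of cell number.

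Then comes the reading. Effective yield depends on recent light and time of day, so we want comparable light histories. Randomized shelf positions, midday readings and fixed settings provide reasonable consistency. Diuron binding is reversible, and a rinse into clean medium would let cells recover, but nothing here removes them from the herbicide. There is no dark adaptation step either, so we are measuring the light-acclimated state we intended to measure.

Finally, the chelator in IMK could soften the response to copper. That would affect how we read the reference control, but the diuron curve is calculated against solvent controls and does not depend on it. The pilot should have placed the concentrations around the midpoint.

None of these risks looks large enough to justify a change. I am fairly confident we will get a sound EC50 for this culture under these lighting conditions, so go ahead as planned.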